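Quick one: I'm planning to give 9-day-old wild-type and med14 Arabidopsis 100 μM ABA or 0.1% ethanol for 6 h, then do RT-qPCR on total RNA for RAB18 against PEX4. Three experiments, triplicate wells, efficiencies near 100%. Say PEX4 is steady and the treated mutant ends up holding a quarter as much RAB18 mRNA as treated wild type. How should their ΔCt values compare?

The treated mutant's ΔCt should be about 2 cycles higher than the treated wild type's, taking ΔCt as Ct(RAB18) minus Ct(PEX4).

At near 100% efficiency the product doubles each cycle, so a quarter as much starting template needs two extra cycles to reach threshold. With PEX4 steady, subtracting its Ct corrects for input and leaves that gap intact. For example, if wild type gave a ΔCt of −3, the mutant would give about −1. That is a ΔΔCt of +2 and a relative abundance of 2^(−2), or 0.25.

The mutant could have less RAB18 mRNA through slower synthesis or faster decay, but that doesn't alter the prediction, because the assay measures how much is present at 6 h and a quarter gives the same shift either way.

Average the triplicate wells first, then compare ΔCt values with the three experiments as your replicates. Expect each to land near 2, with scatter of roughly a few tenths of a cycle.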